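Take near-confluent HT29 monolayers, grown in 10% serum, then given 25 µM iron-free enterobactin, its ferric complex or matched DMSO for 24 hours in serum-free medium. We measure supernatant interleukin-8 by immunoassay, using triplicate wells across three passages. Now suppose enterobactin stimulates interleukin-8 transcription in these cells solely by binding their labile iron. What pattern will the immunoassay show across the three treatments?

Let's follow the iron. The cells arrive from 10% serum with a normal labile pool, and iron-free enterobactin can bind that pool and, on our premise, switch on interleukin-8 transcription. The ferric complex already has all three catechols occupied, so it cannot take up more iron. Twenty-four hours is ample for new transcript to become secreted protein.

We should ask whether the medium fills the enterobactin before it reaches the cells. Common basal media contain from essentially no iron to a few micromolar, well short of the 25 µM needed. Leaving out serum also removes transferrin iron and the albumin that could bind enterobactin, so most of our dose starts out available.

The more serious question is whether a day of chelation without serum injures the cells enough to distort the reading. Iron withdrawal slows proliferation and can eventually kill. However, HT29 cells store little interleukin-8 and secrete it as they make it, so leakage would be a poor source of a large false rise. Injury could instead hide a real rise, but to cancel an illustrative threefold induction we would need to lose roughly two thirds of the secretory capacity averaged over the whole day. That is unlikely in a near-confluent, previously iron-fed monolayer of this robust line, and anything secreted before late injury stays in the supernatant. A viability reading at harvest would tell us whether modest cell loss has trimmed the response.

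So we expect interleukin-8 to be clearly raised with iron-free enterobactin, while the ferric complex reads at or near the basal level seen with DMSO. The mechanism doesn't fix the size of the increase, and absolute concentrations may vary between passages, but that pattern should hold in all three.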